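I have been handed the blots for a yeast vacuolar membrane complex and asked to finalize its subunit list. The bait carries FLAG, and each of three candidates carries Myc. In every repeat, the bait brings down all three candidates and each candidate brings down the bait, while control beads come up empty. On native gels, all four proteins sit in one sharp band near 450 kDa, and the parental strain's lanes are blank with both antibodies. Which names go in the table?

Is there anything here that could make me reject a real subunit? That danger arises when a pull-down works only one way and the failure is counted against the candidate. Real subunits can behave like that, perhaps because a tag is buried or the complex comes apart on the beads. Labs report mixed experience, so it has to be checked in the blots at hand.

In these blots, every candidate recovers the bait. Requiring both directions would remove nobody, and I have no failed experiment to interpret.

The native gels raise no difficulty either. If a candidate were missing from the band, I would lower the detergent to see whether it had been stripped off, but all three are present. The blank parental lanes show that the signals depend on the tags.

I will therefore take the ordinary reading and list all three as subunits, citing reciprocal recovery and shared migration. There is no reason to order new constructs or run a detergent series. My next job is to assemble the figure with its control lanes.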